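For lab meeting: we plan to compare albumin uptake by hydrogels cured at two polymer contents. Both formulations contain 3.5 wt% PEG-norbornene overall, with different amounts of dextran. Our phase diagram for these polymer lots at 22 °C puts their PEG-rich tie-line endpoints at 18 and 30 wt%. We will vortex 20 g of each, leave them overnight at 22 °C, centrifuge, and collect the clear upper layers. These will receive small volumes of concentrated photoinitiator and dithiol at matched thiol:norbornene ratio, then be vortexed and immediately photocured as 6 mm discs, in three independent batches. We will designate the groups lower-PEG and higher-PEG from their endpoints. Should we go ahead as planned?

Your identical overall PEG contents would be a problem if you cured the whole mixtures, but you are separating the phases first. Each 20 g contains 0.7 g of PEG-norbornene, and the dextran determines how much water accompanies it into the upper layer. That layer's composition is the tie-line endpoint, which you have measured for these lots at your working temperature. Overnight standing and centrifugation to clarity should leave little entrained lower phase.

You will discard most of the mass, so yield is worth estimating. If nearly all the PEG goes upward, you get at most about 3.9 g at 18 wt% and 2.3 g at 30 wt%. A 6 mm disc, assuming 1 mm thickness, takes about 28 µl. Even allowing for PEG remaining below and a generous margin at the interface, you have plenty.

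Some dissolved dextran will travel with the upper layer and could in principle form pores during curing. At such high PEG concentrations, however, dextran is strongly excluded, so there should be very little to separate. Vortexing the collected layer cannot recreate the original emulsion once the bulk lower phase is gone, and immediate curing gives any new domains little time to grow.

The initiator and dithiol go in after collection, so neither is lost to the discarded phase, and your matched stoichiometry holds. Their small volumes dilute the PEG slightly, far too little to close the gap between 18 and 30 wt%. The discs will then swell in the albumin solution, changing their absolute polymer contents, but the more concentrated precursor should still give the denser network, and your labels claim only that ordering. Three independent batches will capture variation in preparation.

I see little risk that the groups will converge or be misleadingly labeled, so go ahead as planned.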